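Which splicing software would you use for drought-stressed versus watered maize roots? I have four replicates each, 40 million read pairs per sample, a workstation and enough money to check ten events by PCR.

I'd use rMATS-turbo. It handles four replicates per group well, runs on a workstation and reports simple events that are easy to design primers around. It also covers intron retention, which is common in plants.

Align with STAR in two-pass mode to B73 v5, or your own line's assembly if available, with the maximum intron size around 50 kb. Allow 32 GB of RAM. Give rMATS your actual read length and strandedness, and add --novelSS, --allow-clipping and, for trimmed reads, --variable-read-length. From the JC files, keep events with FDR below 0.05, absolute delta PSI of at least 0.1 and about 20 junction reads per sample.

MAJIQ is better if many hits involve complex or unannotated splicing. Salmon with SUPPA2 is lighter if memory is tight, but it only sees annotated isoforms.

Choose your ten PCR events after viewing them in IGV, favouring well-expressed genes with consistent shifts above 0.2. rMATS builds events from the annotation, so isoforms absent from your roots can produce false hits even at a strict cutoff. Pool both treatments and require split reads across every junction of both forms, since summed inclusion counts can hide a missing one.

Put primers in the flanking constitutive exons, check that they won't amplify the duplicate gene copies common in maize, and run all eight samples at about 25 to 30 cycles. Treat the RNA with DNase and include no-RT controls, because genomic DNA looks just like a retained intron.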